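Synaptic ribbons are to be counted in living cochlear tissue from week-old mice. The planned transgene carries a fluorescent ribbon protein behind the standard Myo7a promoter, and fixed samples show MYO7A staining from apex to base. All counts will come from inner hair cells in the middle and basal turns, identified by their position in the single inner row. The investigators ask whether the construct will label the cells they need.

The prediction follows from what produces each signal. Antibody staining reflects total MYO7A, which is the canonical isoform plus any others. The standard promoter follows only the canonical transcript. If f is the canonical share in a given cell, then roughly:

Expected transgene signal ∝ f × total MYO7A.

Staining misleads when f is small. That happens in basal outer hair cells, where f approaches zero and the protein apparently comes from another start site. An experiment on those cells would need a different promoter.

Here every count comes from inner hair cells. Most of their MYO7A is canonical, so f is close to one and strong expression is expected. Sampling the basal turn does not alter this, because the steep decline belongs to the outer rows.

The investigators should therefore build the construct as planned. As with any new line, they should check it at the experimental age, recording the fraction of inner hair cells labeled and their intensity relative to MYO6 under fixed imaging settings. Any labeled outer hair cells can be excluded by position.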